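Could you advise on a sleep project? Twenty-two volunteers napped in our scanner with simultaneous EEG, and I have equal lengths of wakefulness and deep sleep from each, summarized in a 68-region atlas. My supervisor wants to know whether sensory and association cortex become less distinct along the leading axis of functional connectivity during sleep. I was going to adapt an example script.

With 68 regions, retaining the strongest tenth of each connectivity row leaves only about seven connections. Example scripts commonly do this and then apply normalized angle similarity, which squeezes cosine values of 0 and 0.5 into 0.5 and 0.67. Both steps may erase contrast between states, so that recipe alone could miss a sleep effect.

Write down your main analysis first. Diffusion mapping with cosine similarity at 10% density is reasonable. Commit also to normalized angle at 10%, 50% and 90%, and preferably cosine at the two higher densities. Use alpha 0.5 throughout, as tuning it achieves little.

Inspect the affinity graphs for disconnected pieces, which exaggerate range, and increase everyone's density if you find any. For each setting, take the first gradient's maximum minus minimum, calculate each volunteer's sleep-minus-wake difference, and divide the mean difference by the standard deviation of the differences. Publish all these values.

This advice rests on limited monkey anaesthesia data, and cosine is not established as best in people. Check whether the sign holds across your settings before drawing conclusions.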